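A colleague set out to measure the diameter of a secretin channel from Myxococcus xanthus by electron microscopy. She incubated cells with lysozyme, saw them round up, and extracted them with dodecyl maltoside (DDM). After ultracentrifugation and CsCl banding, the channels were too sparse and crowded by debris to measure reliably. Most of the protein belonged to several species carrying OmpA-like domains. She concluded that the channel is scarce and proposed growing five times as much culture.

On review, more culture would multiply the debris along with the channels. The useful clue is that the contaminants share a peptidoglycan-binding domain. Rounded cells can still contain undigested wall, and those scraps probably hold the proteins together in assemblies large enough to accompany the channel through every spin.

She should extract with detergent first and apply the enzyme to the high-speed pellet, where any remaining wall is accessible. A suitable resuspension buffer is 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM and 5 mM EDTA, with protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, she should centrifuge again at about 140,000 × g for 40 minutes. The untethered proteins should be discarded with the supernatant, leaving an enriched pellet for CsCl banding.

The wall explanation is an inference, and the benefit may not carry over to Myxococcus. Processing half a culture each way and comparing gels will tell her. If warming damages the channel, she can digest for longer at a lower temperature.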